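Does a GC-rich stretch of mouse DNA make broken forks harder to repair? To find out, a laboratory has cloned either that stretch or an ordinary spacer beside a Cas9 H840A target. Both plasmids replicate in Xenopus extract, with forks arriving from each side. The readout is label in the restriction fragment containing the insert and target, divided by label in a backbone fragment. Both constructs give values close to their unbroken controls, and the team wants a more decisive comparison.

The natural first move is to multiply the target until most plasmids break. Counting daughters shows how this can mislead.

For every two daughters, an average of f are linear and 2 − f are circular, where f is the collapsed fraction. Early monomer bands therefore give f = 2L/(L + C). The circles alone provide a late signal of B = 1 − f/2 relative to control. With replication matched, an observed signal S implies a repaired share of

(S − B)/(1 − B).

Extra targets enlarge the denominator, but five tandem Cas9 sites can drive the numerator to about zero, plausibly through enzyme that fails to leave. Both inserts would then look irreparable.

Retain one target, calculate B separately for each construct, and budget around six replicates. For a larger denominator, replace the target with five same-strand Nb.BsmI sites interleaved among six tet operators, with a 23 bp period. Purify the nicked circles from a gel, bind Tet repressor for an hour, and replicate in repressor-supplemented extract, using repressor-free reactions as controls. Behavior beside these inserts is untested, so first verify that the spacer plasmid rises above B.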